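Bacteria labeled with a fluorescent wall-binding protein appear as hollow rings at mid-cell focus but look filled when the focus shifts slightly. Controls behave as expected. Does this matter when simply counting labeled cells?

No, that's the normal appearance of a surface label. At mid-cell focus you look through more labeled wall at the edges, which gives a ring. Shifting focus brings the top or bottom surface into view and fills in the center. Count both as labeled.

Manual counting needs no changes. For automated counting, a few settings help:

- Fill holes after thresholding, with a one or two pixel closing step first if rings are broken, so that each cell is one object.
- Segment on phase contrast if you have it, which also gives you the total including unlabeled cells.
- Score mean intensity over the whole cell, including its edge, against your negative control. Peak detection can count the two sides of a ring separately.

Check a few fields by hand before running the batch.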